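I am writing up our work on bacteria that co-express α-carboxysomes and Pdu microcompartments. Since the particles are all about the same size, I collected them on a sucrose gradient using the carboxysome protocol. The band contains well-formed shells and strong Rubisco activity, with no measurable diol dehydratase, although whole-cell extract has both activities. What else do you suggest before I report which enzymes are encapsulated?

Reporting that only Rubisco is encapsulated could mistake lost particles for failed packaging. The carboxysome protocol can miss the entire dehydratase-containing population, and matching diameters offer no protection.

Start again with one culture divided before lysis. Take half through your existing protocol and half through the standard Pdu protocol. For the latter, lyse gently with B-PER II and lysozyme in high-KCl buffer containing propanediol. Clarify at 12,000 × g for 10 minutes, collect particles at 20,000 × g for 20 minutes, then wash, resuspend and clear them. Follow each protocol as written, because the selectivity is unexplained and a compromise might not recover both types.

Measure Rubisco and dehydratase in each product, alongside blots for both shell families and electron microscopy. Dehydratase recovered with intact Pdu particles would overturn your first reading. If it stays missing, assay the fractions you normally discard.

The evidence for selectivity comes from a single host, so run single-operon controls both ways. Before claiming that the cargoes occupy separate particles, also image them in two colours in intact cells.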